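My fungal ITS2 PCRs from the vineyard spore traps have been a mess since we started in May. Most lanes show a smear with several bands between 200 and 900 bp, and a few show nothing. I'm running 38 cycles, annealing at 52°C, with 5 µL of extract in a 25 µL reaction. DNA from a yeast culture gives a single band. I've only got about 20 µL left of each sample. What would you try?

Your conditions are probably too permissive. Annealing at 52°C for 38 cycles encourages mispriming and smearing in mixed samples, while clean yeast DNA hides the problem. The blank lanes may be a separate issue, either inhibition from 5 µL of extract or too few spores.

To save material, pool 2 µL from each of five or six smeary samples, dilute that 1:5, and optimise on the pool:

- Run an annealing gradient from 54 to 60°C with 2 µL of diluted pool, a hot-start polymerase and 32 cycles. Include yeast and water controls.
- Keep primers at 0.2 to 0.3 µM and add BSA at about 0.4 µg/µL to counter plant phenolics and trap residues.
- Choose the lowest temperature that clears the smear, since going higher can lose taxa. If the product is clean but faint, go up to 35 cycles.

Don't aim for a single sharp band. ITS2 length varies among fungi, so a broad band or several bands at roughly 250 to 500 bp, plus any adapter tails, is normal with common primers. It is the material well outside that range that you want to lose.

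For the blank samples, add a little yeast DNA to a reaction containing 1 µL of extract and compare it with yeast alone. Suppression means inhibition, so dilute 1:10 or clean up the extract. If the spike amplifies normally, try 1 µL unspiked with BSA. Continued failure then suggests a low catch, which is plausible early in the season.

If the gradient doesn't help, check whether your primers also amplify plants, as ITS3 and ITS4 can, because traps collect plenty of pollen. A more selective forward primer such as fITS7 reduces that. As a fallback, gel purify the whole expected size range for sequencing.

Once the pool looks good, confirm on a few individual samples, then rerun the season under identical conditions so that dates are comparable. Work from diluted aliquots and keep the stocks frozen.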